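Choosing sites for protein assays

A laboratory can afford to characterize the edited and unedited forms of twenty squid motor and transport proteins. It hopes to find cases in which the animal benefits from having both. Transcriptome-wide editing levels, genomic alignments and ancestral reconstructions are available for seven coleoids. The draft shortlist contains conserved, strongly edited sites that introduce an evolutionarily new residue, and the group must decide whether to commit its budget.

The shortlist should be reopened to restorative sites. An ancestral residue has a record of being tolerated, which a useful pair of variants requires, whereas a novel residue may simply be better encoded by G.

Before spending, evaluate the whole pool. For each lineage, infer ancestral editing from two other species, at least one descended from the ancestor concerned. Tally nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). Provided weak sites prefer A and stronger unwanted editing is purged at least as efficiently, worthless editability implies that at least NG = N − S × Nw/Sw sites prefer G. Substitutions should then reach (N − NG) × RN + NG × RS, with RN and RS the background nonsynonymous and synonymous A-to-G rates.

A deficit beyond simulated sampling error supports drawing candidates from this pool, though it certifies no single site. Choose among them by structural position and ease of assay. Because research groups have reached opposing conclusions, first confirm that the deficit survives separate changes to species sampling and ancestral editing criteria.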